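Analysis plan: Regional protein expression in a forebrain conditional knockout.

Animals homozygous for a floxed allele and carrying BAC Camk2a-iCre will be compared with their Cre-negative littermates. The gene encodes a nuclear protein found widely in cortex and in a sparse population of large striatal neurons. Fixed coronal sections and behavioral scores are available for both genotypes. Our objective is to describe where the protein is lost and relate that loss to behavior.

Striatal cholinergic interneurons will be treated as targeted unless shown otherwise. This driver recombines in around four fifths of them, so verifying deletion only in projection neurons could leave an affected population out of the interpretation.

1. We will confirm the driver's identity from stock records, because independently generated Camk2a lines can differ.
2. Control sections will be co-stained for the protein and choline acetyltransferase (ChAT). Double-positive cells divided by all protein-positive striatal cells will give f. We will also report the proportion of ChAT cells containing the protein.
3. In a Cre reporter cross, reporter-positive ChAT cells divided by all ChAT cells will give r. Overall fluorescence is uninformative, since these interneurons make up under 2% of striatal neurons.
4. The predicted knockout-to-control ratio will be 1 − f × r, assuming protein clearance and sparing of other expressing cells. If f approaches 1 and deletion is efficient, we anticipate about 80–90% fewer positive nuclei.
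5. Positive nuclei per square millimeter will be counted in matched sections and averaged for each animal. These counts will take precedence over the prediction, because loci differ in recombination efficiency.
6. ChAT cell density will be a separate outcome. Protein loss at normal density will be read as deletion in surviving neurons. Lower density will prompt tests for cell loss or ChAT downregulation.

The anticipated effect has a narrow evidence base in the rostral dorsal striatum of young mice, so we will measure it at our own age and sampling level.

If cortex and interneurons both lose the protein, behavior will be attributed to neither without selective deletion using cortical viral Cre or ChAT-Cre. The latter also targets most basal forebrain cholinergic neurons. Should those express the gene, any striatal claim will require a local manipulation or rescue.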